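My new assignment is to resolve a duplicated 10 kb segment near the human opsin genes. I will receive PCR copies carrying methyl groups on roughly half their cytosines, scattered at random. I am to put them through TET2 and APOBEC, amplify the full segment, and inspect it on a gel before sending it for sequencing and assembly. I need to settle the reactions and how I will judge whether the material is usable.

A blank lane from an ordinary PCR could make me discard good template as damaged. Converted DNA this long amplifies weakly, if at all, on standard dNTPs, yet efficiently when 5-methyl-dCTP is supplied. I'll therefore include it after conversion too, even though the marking is finished. This unexplained effect has only been noticed at one locus, so I'll run a standard-dNTP tube alongside, with the same converted sample, total cytosine nucleotide, magnesium and cycling. If both fail, I'll examine template integrity, primers and polymerase. If the additive gives the better full-length band, I'll use it throughout.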